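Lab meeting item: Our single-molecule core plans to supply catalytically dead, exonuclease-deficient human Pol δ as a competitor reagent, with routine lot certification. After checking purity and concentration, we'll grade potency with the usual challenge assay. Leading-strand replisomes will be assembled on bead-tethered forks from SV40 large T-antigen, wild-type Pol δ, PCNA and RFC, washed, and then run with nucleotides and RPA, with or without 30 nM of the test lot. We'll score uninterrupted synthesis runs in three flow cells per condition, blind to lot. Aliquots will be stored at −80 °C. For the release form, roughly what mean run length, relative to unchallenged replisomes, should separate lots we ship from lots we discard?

A release threshold requires good and bad lots to give different run lengths, so the first step is to establish what ends a run. After the wash there is no free wild-type Pol δ. An unchallenged run ends when the resident polymerase leaves or the fork stalls. If dead enzyme can bind only after that departure, it occupies a primer whose run has already finished, and a fully potent lot gives a ratio near 1.0, just like denatured protein.

Shortening requires the competitor to interrupt an enzyme that would otherwise have continued. With an assumed association rate of 10⁶ to 10⁷ per molar per second, 30 nM supplies an encounter every 3 to 30 seconds. T-antigen forks are slow, and kilobase runs take minutes, so competitor supply is adequate. The uncertainty is whether those encounters achieve anything. Capture of a briefly released primer, or exchange through a free site on PCNA, could shorten runs severalfold. A polymerase that keeps its primer until it leaves for good would be unaffected. The stated facts do not distinguish these cases, and exchange in other replisomes depends on particular protein contacts that cannot be assumed here.

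Sampling error is small by comparison. For roughly exponential run lengths, a hundred events per condition would give about 14% uncertainty in the ratio, whereas the plausible value for a good lot stretches from a small fraction to one. Blinding and triplicate flow cells cannot create a separation if the mechanism provides none. An arbitrary cutoff such as 0.5 could therefore reject every good lot.

No run-length cutoff is justified for the form on this information. Potency should instead be certified by titrating each lot against a fixed amount of wild-type Pol δ in primer extension on PCNA-loaded templates, with the two enzymes premixed so that they compete for vacant primers. The acceptance range for half-maximal inhibition should come from repeat measurements of a reference lot, with a heat-inactivated aliquot defining failure.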